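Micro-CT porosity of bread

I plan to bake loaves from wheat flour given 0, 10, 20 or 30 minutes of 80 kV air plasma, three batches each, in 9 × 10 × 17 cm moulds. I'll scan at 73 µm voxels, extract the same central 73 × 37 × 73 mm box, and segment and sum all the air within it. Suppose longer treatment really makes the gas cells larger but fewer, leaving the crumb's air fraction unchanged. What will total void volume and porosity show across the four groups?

I'll begin with the arithmetic. The box is always 73 × 37 × 73 mm, or about 197 cm³, so total void volume is simply porosity multiplied by that constant. If I imagine ending up with a convincing but false trend across consistent batches, the cause would have to be a measurement error that changes with gas cell size.

Could it be the cells cut by the box edges? Larger cells are cut more often, which would matter for counts or individual sizes. But I am summing every air voxel inside the box, and a partial cell contributes exactly the air it has there. Coarser crumb adds a little sampling scatter without a systematic shift. Bias would arise only if the software discarded voids touching the boundary, so I would make sure that option is off.

Segmentation is the step that repeat batches could not check. At 73 µm, the smallest pores can be classed as solid and the thinnest walls as air, and coarsening changes the amount of both. These errors act in opposite directions, though they need not cancel. A large false trend would require a substantial share of the air to move across the resolution limit, whereas most air in wheat crumb lies in cells many voxels wide. My rough expectation is a residual shift of a percentage point or two. I would use one segmentation rule throughout and check any small trend against nearby thresholds and crumb density.

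I therefore expect both total void volume and porosity to be essentially flat across the 0, 10, 20 and 30 minute groups. At an illustrative porosity of 75%, each would contain about 148 cm³ of air. The two outputs are the same measurement in different units, and the treatment effect would appear in the cell size distribution and number density, after digitally separating connected cells.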